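Among mammalian *Campylobacter fetus* isolates, subsp. *venerealis*, including biovar intermedius, can grow on 1% glycine. Calling everything that grows on the standard plate subsp. *fetus* can therefore miss a notifiable infection. The evidence for this tolerance is thin, and how common it is isn't established.

Intermedius is the type most often mislabeled as *fetus*. Its glycine tolerance is a possible explanation, but differences in medium, inoculum and plate reading could also account for the errors. Either way, growth at a concentration that both subspecies may tolerate cannot distinguish them.

Treat glycine calls as presumptive, and confirm bovine reproductive isolates genetically. This costs an extra test but catches biochemical misidentifications. The insertion sequence ISCfe1 indicates *venerealis*, within which *tcyB* is present in intermedius and missing from classical strains. Both markers have occasional exceptions, so resolve conflicts by genome phylogeny.

If you must rely on biochemistry, check your cutoff first. Grow several genotyped strains of both subspecies, especially intermedius, in duplicate on your own medium at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Standardize the inoculum, read the plates blind, and look for a gap between the subspecies' growth limits.

The first rule to try is to test several concentrations and require growth above 1.1% before calling *fetus*. This is workable, but it isn't a proven improvement on the 1% rule. It takes extra plates and can still confuse *fetus* with intermedius in either direction. The boundary may shift with medium or inoculum, so 1.1% shouldn't be assumed to be a fixed limit of the subspecies.

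For presumptive *venerealis*, H2S production from cysteine and selenite reduction are a workable way to assign the biovar. Classical strains are negative in both tests. Intermedius and *fetus* are both nearly always positive, so these tests will not expose a mix-up between those two.

The usual interpretation holds when an isolate grows well without glycine but fails at 1%, which is presumptive *venerealis* under either rule. Calling an isolate that grows at 1% *fetus* is also reasonable if it is confirmed as serotype B, not AB. If you need only the species, a glycine series adds nothing.

If your *venerealis* controls grow at 1% but stop below the *fetus* controls, set your cutoff in that gap. If only *fetus* grows at 1%, keep the usual cutoff. In both cases, refer consequential calls for genetic confirmation, because a small control panel can miss tolerant strains. If the ranges overlap or duplicates disagree, report the subspecies as undetermined and send isolates for genetic typing.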